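Proton NMR is used to locate the ring on a molecular shuttle's thread. Ordinarily, the ring's arrival moves a docking site's methyl signal upfield. When the ring carries a flexibly attached porphyrin, the signal goes downfield, probably because switching loosens a folded shape. A working shuttle can thus look broken.

Cholesterol export assays have a comparable trap. With human serum receiving the cholesterol, the transporter ABCA1 does a substantial part of the work. With mouse serum it does little, possibly because its favored acceptor is scarcer, so the human expectation exaggerates its role.

The mechanisms are unrelated, but each rule contains an unstated description of the samples on which it was built.

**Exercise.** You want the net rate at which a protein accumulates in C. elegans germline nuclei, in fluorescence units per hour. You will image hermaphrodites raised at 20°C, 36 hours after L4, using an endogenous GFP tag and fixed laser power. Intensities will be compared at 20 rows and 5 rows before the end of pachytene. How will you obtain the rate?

**Solution.** Time is never measured here, so a conversion must supply it. Any conversion drawn from a different population imposes that population's pace.

The standard one row per hour is our equivalent of the undecorated shuttle or human serum. It averages travel from meiotic entry onward, while these nuclei occupy only the later, slower part of the route. It allows 15 hours and overstates accumulation by about half. Unlike the NMR error, this one leaves the sign intact, so better numbers can repair it.

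Tracked nuclei advance about 1.2 rows per hour on leaving the transition zone, but progressively less thereafter. Use the local values:

- Mid-pachytene, rows 20 to 12: 8 ÷ 0.79 = 10.1 hours.
- Late pachytene, rows 12 to 5: 7 ÷ 0.57 = 12.3 hours.

Divide the intensity gain by about 22 hours. Ideally, measure each segment's speed yourself by photoconverting three rows in matched Dendra2-H2B worms and finding the band's center about ten hours later.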